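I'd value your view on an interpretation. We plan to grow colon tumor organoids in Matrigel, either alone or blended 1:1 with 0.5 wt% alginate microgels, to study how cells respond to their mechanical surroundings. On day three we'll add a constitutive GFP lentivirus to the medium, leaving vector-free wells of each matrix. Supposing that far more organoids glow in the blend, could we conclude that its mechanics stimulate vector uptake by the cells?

Most people would ask about background fluorescence from the microgels, but your vector-free wells cover that. My concern is that an additive chosen for one property is assumed to leave the others alone. Changing a material's composition can also change what travels through it, so cells given the same nominal dose may receive very different amounts.

You chose alginate for mechanics, yet the gel is also the vector's route to the cells. Easier passage would look like increased uptake, and you would report a cellular response that might not exist.

With breast cancer organoids, this blend raises labeling after gelation from almost none to nearly 90%, despite bulk alginate's reputation for a tight mesh. Better access is the probable cause, although its physical basis is unknown. I suspect the same for colon organoids, but that needs checking.

Transduce one batch in suspension, wash it, and divide it between the matrices, alongside your medium-dosed wells. If that batch glows equally in both, a difference in reporter expression is unlikely, but access and uptake still need separating. To test for a lasting cellular change, release organoids grown in each matrix and expose them to equal, nonsaturating doses in suspension.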